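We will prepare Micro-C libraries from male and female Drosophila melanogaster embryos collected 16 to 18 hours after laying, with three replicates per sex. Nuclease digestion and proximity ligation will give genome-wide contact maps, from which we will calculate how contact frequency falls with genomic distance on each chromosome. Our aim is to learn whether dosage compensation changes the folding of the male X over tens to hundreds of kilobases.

The male X lacks the paired homolog that autosomes and the female X have. In late-embryo Hi-C its log-log decay slope is about 0.1 less negative, even at equal coverage, and Micro-C samples the same chromosomes. Lost pairing probably contributes, although compensation could explain much or all of the shift. We will therefore treat depth, pairing and chromatin state as separate variables.

1. We will downsample raw reads to equal coverage and balance each chromosome separately in 25 kb bins, omitting the first two diagonals.
2. We will take the median signal P at each separation s and fit log P = a + b log s over 50–375 kb, separately for active and inactive chromatin.
3. Within each state, we will compare the male X with the autosomes and the female X, judging differences against replicate variation.

A shift confined to active chromatin will send us to investigate activity first. A shift in both states will be reported with pairing as a candidate, and we will name its cause only after perturbing compensation or pairing alone.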